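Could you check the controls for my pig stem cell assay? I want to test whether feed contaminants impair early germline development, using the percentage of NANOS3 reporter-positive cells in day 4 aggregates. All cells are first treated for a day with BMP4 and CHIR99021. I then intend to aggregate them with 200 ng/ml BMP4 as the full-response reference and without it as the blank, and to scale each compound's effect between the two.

Your blank has already had a day of BMP4 together with a WNT agonist. That may be enough added BMP to specify germ cell-like cells, and in some lines further BMP4 reduces their number. Your blank could therefore exceed your full-response reference, reversing the sign of every scaled effect.

Before testing compounds, run equally replicated aggregates at 0, 10, 40 and 200 ng/ml BMP4, treating each as a possible assay medium. Define positivity against undifferentiated and reporter-free pig cells. On day 4, record the positive fraction and multiply it by live cells per aggregate for yield. Confirm identity in sorted cells through SOX17, TFAP2C, POU5F1 and NANOS3 expression and a fall in SOX2.

Adopt the dose with the best percentage and yield, including zero if it wins. Then compare each contaminant with vehicle in that same medium.

This suppression has only slight support, from rhinoceros cells, so repeat the pilot to see whether your pig line shares it. Retain BMP4 on the first day, since specification still depends on BMP.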